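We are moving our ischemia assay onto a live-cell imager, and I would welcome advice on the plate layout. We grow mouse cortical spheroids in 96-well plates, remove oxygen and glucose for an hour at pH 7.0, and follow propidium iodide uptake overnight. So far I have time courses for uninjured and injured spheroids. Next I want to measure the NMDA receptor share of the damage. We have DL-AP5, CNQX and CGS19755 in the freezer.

The customary layout compares vehicle with DL-AP5 and assigns the difference to NMDA receptors, but at pH 7.0 that drug has a second target. Its L-isomer directly potentiates the acid-sensing channel ASIC1a, an action shared by glutamate, aspartate, NMDA and AMPA. Your dye cannot distinguish the two routes to death, so extra ASIC injury could conceal a real rescue.

1. Buy pure D-AP5 and use 50 µM throughout treatment. Where you want wider receptor blockade, include 10 µM NBQX, with 10 µM LY341495 for metabotropic receptors. Leave out CGS19755, which also suppresses glutamate's enhancement of ASIC1a.

2. Build the plate around vehicle and D-AP5, each with and without 100 ng/mL psalmotoxin-1 to inhibit ASIC1a. Knockout spheroids are an alternative if penetration is doubtful. Pair any cocktail wells in the same way. This control is essential, because even blockers with no direct ASIC effect can cause a severalfold glutamate buildup during deprivation and worsen ASIC-dependent death.

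3. Check the media once all drugs are dissolved, allowing no more than 0.02 pH units between conditions. A 0.1-unit mismatch can resemble the full potentiation.

4. Collect medium from parallel wells as deprivation ends, and measure its glutamate.

5. Before including CNQX, have someone patch ASIC1a-expressing cells that lack glutamate receptors. They should test it with and without glutamate on pH 7.4 to 7.0 steps spaced more than a minute apart, and confirm that ASIC blockade removes the response. An unchanged peak at pH 6.0 does not clear a drug.

6. Subtract death in D-AP5 from death in vehicle, separately with ASIC1a active and inhibited. A benefit confined to the inhibited wells points to a hidden NMDA component.

Support for this mechanism is limited, and loss of protection through L-AP5 remains an inference. If you try DL-AP5 and see no rescue, report just that, then run the isomers individually.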